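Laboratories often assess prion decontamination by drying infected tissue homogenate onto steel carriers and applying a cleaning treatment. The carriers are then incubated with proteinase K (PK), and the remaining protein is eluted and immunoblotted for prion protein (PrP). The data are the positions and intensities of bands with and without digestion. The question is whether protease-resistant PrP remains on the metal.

Resistant PrP that is dried onto steel and digested in place can yield weaker bands at the same positions as undigested PrP. The way to read the blot follows from this fact.

First, the 6–8 kDa decrease seen in suspension cannot be required, because contaminated carriers could then be scored as clean.

Second, an unshifted band could also be normal PrP that escaped the enzyme, and size cannot separate these explanations. Carriers coated with uninfected homogenate and processed identically can separate them. If weak digestion or adsorption alone were responsible, they would keep their signal too.

It follows that bound PrP is resistant when both carrier types show clear signal without PK and only infected carriers retain it with PK, at either size. Titrate PK until the uninfected carriers clear, and impose no fixed intensity ratio. Alongside them, verify that free uninfected homogenate clears and free infected homogenate yields the shortened core.

Support for the unshifted pattern is limited, and other strains, surfaces or stronger digestion may produce a shift. Run these controls in your own system before judging a cleaner.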